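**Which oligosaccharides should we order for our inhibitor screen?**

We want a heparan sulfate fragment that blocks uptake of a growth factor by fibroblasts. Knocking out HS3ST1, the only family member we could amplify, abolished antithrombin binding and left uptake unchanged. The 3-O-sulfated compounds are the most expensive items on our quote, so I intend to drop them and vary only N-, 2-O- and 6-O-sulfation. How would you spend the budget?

Keep several matched pairs in the order, with the members of each pair differing only by a 3-O-sulfate. Your knockout shows that HS3ST1-dependent, antithrombin-binding sites are dispensable, which is too narrow a basis for discarding the whole class. Antithrombin reports on a subset of motifs, and a failed amplification does not prove that products are absent. Well over half of the 3-O-sulfated material might survive, including the motif your growth factor prefers. That estimate rests on little evidence, so check your fibroblasts.

Before buying, treat the cells with heparinase to confirm that uptake needs heparan sulfate at all. Then have both genotypes analyzed by LC-MS/MS after digestion with heparin lyases I and II, using carbon-13-labeled standards for several 3-O-sulfated motifs. Ask explicitly for tetrasaccharides, because a routine disaccharide service misses many of these sites.

Give priority to pairs representing the motifs that persist, and titrate them in binding and uptake competition assays. Stronger inhibition by the 3-O-sulfated partner indicates a preference for that motif, although its extra charge could be the explanation.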